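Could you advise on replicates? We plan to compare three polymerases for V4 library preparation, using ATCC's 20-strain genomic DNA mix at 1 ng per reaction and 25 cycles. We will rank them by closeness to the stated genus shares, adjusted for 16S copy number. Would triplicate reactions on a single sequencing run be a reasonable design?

Unequal 16S copy numbers would be most people's first concern, but your expected shares already allow for them.

You are ranking methods against one reference, and no amount of replication helps if that reference misleads them all. ATCC's 20-strain whole-cell mix can do this in extraction comparisons, giving over 30% Bacillus against a nominal 6% with otherwise sound kits. Its cause is unknown, and kits therefore need comparing on two independent mocks.

That difficulty, however, concerns what comes out when a cell preparation is extracted. Your template is purified genomic DNA, so there are no cells and no extraction. Errors in amplification are just what such a standard is meant to reveal.

Go ahead with triplicates. Index each reaction separately, calculate genus ratios and Bray-Curtis dissimilarity, and treat enzymes as tied if they differ no more than their replicates do. The whole-cell product's Bacillus excess gives you no reason to add a second mock.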